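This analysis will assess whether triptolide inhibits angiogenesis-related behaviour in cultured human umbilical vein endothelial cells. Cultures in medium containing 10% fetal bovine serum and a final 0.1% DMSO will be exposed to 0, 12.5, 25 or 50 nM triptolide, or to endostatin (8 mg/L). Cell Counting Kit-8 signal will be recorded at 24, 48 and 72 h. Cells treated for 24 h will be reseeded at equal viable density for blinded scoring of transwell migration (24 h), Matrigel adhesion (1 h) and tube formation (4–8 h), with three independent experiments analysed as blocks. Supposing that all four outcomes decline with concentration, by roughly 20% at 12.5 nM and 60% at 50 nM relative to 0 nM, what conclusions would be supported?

Triptolide reaches the cells in DMSO, which can itself impair endothelial behaviour. However, 0.1% is generally well tolerated and is present at every dose, including 0 nM. A constant solvent exposure cannot produce inhibition that rises from 20% to 60% against that control.

The cells next generate the CCK-8 signal, which reflects both their number and their reducing activity. A decline could therefore mean slower division, death or lower metabolism. At harvest, detached cells are largely left behind, and reseeding equal viable numbers prevents earlier losses from carrying into the functional assays.

Cells counted as viable could still die afterwards, since triptolide inhibits transcription covalently and its action outlasts washing. For cell loss alone to explain the results at 50 nM, though, about 60% would have to die within the one-hour adhesion assay, which is unlikely. Reduced division likewise cannot explain adhesion or tube formation over 4–8 hours. The 24-hour transwell count is more exposed, because cells that die or attach poorly never reach the underside. General cell stress, including early apoptosis, could contribute to all three outcomes.

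The results would support concentration-dependent inhibition by triptolide of viable-cell signal, adhesion, migration and tube formation in these cultures, with half-maximal inhibition falling roughly within the upper part of the tested range. Solvent and unequal seeding would not explain it, and inhibition by endostatin would confirm that the assays respond. The findings would not establish an angiogenesis-specific mechanism, an effect independent of toxicity, or activity in vivo.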